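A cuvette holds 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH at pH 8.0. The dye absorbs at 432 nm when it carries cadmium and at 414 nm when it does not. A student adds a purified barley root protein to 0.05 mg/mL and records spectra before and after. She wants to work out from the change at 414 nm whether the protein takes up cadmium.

Let cadmium removal release dye at concentration c, of which protein captures a fraction f. For path length l, Beer's law at 414 nm gives:

ΔA = lc[(1 − f)ε(free) + fε(protein-bound) − ε(Cd–TPPS)].

Protein-bound dye is red-shifted. If it absorbs like Cd–TPPS, this becomes:

ΔA ≈ lc(1 − f)[ε(free) − ε(Cd–TPPS)].

As f approaches one, even complete cadmium removal gives no signal. She should therefore repeat with 0.1% SDS, which suppresses capture and drives f toward zero. To verify this, she checks that cadmium-free dye with her protein and SDS peaks at 414 nm.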